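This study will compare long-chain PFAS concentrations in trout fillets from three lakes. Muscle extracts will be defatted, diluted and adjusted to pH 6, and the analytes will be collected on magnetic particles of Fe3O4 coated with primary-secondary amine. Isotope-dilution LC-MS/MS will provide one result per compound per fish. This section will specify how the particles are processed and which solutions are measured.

Particles will be sonicated for 30 seconds in 2 mL of acetone without base. This elutes long-chain PFAS loaded from milk extract. Acetonitrile and methanol also release them, so no organic wash will be discarded unchecked.

Neither complete release nor transfer to fish is established. All fractions, including the loading supernatant, will be kept until spiked trout and a blank locate the analytes. For this check, labelled standards will be added only after collection, since earlier addition masks losses. Substantial missing or unbound analyte will be traced first. We will then analyse the acetone, plus any wash or basic eluate holding much.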